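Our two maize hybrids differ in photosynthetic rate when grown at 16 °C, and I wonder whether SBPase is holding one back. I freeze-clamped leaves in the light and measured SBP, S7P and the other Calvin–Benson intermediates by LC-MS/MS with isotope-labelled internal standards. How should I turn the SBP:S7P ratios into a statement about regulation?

Taken straight, those ratios could exaggerate restriction at SBPase severalfold. Much of maize's apparent SBP stays unlabelled in ¹³CO₂, indicating inactive material or a mimic that internal standards miss. The bias may differ between hybrids.

Run an hour's ¹³CO₂ time course on both under growth conditions, checking that S7P labels well. Multiply each metabolite's amount by the fraction of its molecules carrying label at the plateau, corrected for natural abundance. Report the resulting ratio as an estimate alongside the original. If you cannot label, claim only what your profiles support without SBP.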